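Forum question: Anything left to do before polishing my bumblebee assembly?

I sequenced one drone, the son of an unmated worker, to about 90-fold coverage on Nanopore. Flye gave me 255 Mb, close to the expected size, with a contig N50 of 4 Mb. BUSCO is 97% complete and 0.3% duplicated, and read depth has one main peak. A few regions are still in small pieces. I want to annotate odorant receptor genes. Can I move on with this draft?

Best answer: Yes, go ahead and polish it.

Extra work pays off when the DNA comes from a highly heterozygous diploid. Its two haplotypes fork the assembly graph, leaving duplicate contigs and breaks that purging cannot mend. If one purge is insufficient there, you discard the reads belonging to the flagged haplotigs, reassemble, repeat until none are flagged, and keep the best round.

Your drone's mother never mated, so he developed from an unfertilized egg and is haploid. There is no second haplotype to remove, which agrees with your assembly size and low duplication. The small pieces probably reflect repeats. Anything flagged as a haplotig would be a repeat, a paralog or an assembly artifact, and dropping its reads could cost you real receptor genes.

Polish with all your reads, using a model suited to your basecaller. Screen for contaminants such as gut bacteria, rerun BUSCO with the same settings, soft-mask repeats and annotate. Since odorant receptors often occur in tandem arrays, check whether any cluster runs off a contig end before reporting counts.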